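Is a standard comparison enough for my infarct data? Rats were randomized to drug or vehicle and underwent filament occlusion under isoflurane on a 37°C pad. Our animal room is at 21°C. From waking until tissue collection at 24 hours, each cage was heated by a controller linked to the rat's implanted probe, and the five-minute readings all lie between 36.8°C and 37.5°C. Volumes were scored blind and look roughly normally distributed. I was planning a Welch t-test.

Yes, go ahead. Temperature becomes a concern when rats leave the surgical pad for unwarmed cages near 21°C. Even vehicle animals can then drop to about 34.5°C roughly 45 minutes after waking, and stroke fever cannot be relied on to compensate. Your rats had feedback heating throughout recovery, and their frequent readings show that they stayed normothermic. Run the Welch test, report the difference in mean infarct volume with its confidence interval, and include the temperature records. You need no correction or repeat experiment for postoperative cooling.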